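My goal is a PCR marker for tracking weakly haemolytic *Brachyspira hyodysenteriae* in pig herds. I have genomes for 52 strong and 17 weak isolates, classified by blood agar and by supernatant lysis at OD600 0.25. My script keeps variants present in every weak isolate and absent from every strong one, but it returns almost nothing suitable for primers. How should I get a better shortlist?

Strains of this species differ in the culture density at which strong haemolysis appears. One that scores weak on agar and at OD600 0.25 can be fully active at 0.55, and can carry the variants typical of strong isolates. Because your script demands perfect separation, a single such isolate among the seventeen could erase a useful marker. Secure the labels before loosening the filter.

Start by mapping the weak calls onto a core-genome phylogeny. Known European weak isolates largely share a subclade, so put any outside it first in the queue, with a subclade member for comparison.

For every weak candidate, harvest independent cultures at OD600 0.25 and 0.55, to within about 0.05. Match a strong reference and a known weak control at both points. Pilot growth curves can supply equivalent harvests if your medium or instrument differs. Assay the supernatants on washed sheep red cells beside sterile broth and detergent, diluting when lysis reaches the ceiling. The absorbances give percentage lysis as 100 × (sample − broth)/(detergent − broth).

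Test against the reference within each density, adjusting for multiple comparisons and checking that differences are large beside control variability. Keep an isolate in the weak group only if it falls clearly short both times. Move those that catch up to the strong group, marked as density dependent, and hold out candidates with only early readings as unresolved. The frequency of this behaviour is unknown and 0.55 has not been validated, so extend sampling if activity is still rising.

Now rerun your script with and without the marked isolates to see which variants survive both analyses. Never move an isolate because its genotype spoils a marker, as that makes the association circular. Finally, if the confirmed weak isolates share one lineage, your PCR may simply detect that ancestry.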